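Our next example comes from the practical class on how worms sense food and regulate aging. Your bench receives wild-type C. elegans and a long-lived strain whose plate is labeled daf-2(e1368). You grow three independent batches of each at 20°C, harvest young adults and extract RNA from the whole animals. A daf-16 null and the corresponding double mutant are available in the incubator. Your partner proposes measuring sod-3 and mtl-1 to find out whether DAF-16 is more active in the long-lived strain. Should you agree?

Yes, you should. Think about when that proposal would get you into trouble. A mutant with damaged sensory cilia, such as daf-10, can depend on daf-16 for its long life while its young adults show ordinary levels of both reporters. There, the DAF-16-like signature is mostly a drop in repressed genes, and you need to measure those to see it.

Now read your plate. It says daf-2. These animals have a weakened insulin/IGF-1 receptor, which is the setting in which sod-3 and mtl-1 became standard reporters. You can use them just as your partner suggests.

First, make sure the samples match in age and food. Harvest by developmental stage, since strains need not grow at the same pace. Grow the daf-16 null and the double mutant under the same conditions, again in three batches.

Second, treat the RNA with DNase, make cDNA and amplify both reporters alongside several stable reference genes. Check primer efficiency, and include controls without template and without reverse transcriptase.

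Third, subtract the mean reference Ct from each reporter's Ct to get ΔCt. Subtract the wild-type mean from that to get ΔΔCt, then reverse the sign. You now have the log2 fold change, and you expect it to be positive in the daf-2 animals.

Fourth, ask whether the rise needs DAF-16. Compare daf-2 with wild type, and compare the double mutant with the daf-16 null. The induction should shrink or vanish in the second comparison, which you test through the interaction term of a two-way ANOVA on ΔCt.

Finally, state your conclusion. If the reporters rise and that rise requires daf-16, you have good evidence of increased DAF-16 activity. To say that this activity causes the long life, you would also compare lifespans. For the question you were asked, the two familiar genes will do.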